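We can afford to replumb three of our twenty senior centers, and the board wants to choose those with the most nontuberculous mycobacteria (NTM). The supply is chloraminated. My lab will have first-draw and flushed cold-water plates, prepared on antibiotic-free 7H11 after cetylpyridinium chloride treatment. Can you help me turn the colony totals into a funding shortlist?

Establish what grew first, or the money could go astray. Cultured like yours, one chloraminated supply's highest-count first draws yield under 10% NTM confirmed by mass spectrometry, although NTM predominate on its low-count buildings' plates. Yours may differ, so check.

Acid-fast stain around 20 random colonies from each draw type, including an NTM control, and identify several. Unless nearly all stain and those identified are NTM, identify a random 10% or more per sample and multiply its total by its NTM proportion. Shortlist with both numbers displayed. A low adjusted figure cannot clear a center, so keep demoted sites under monitoring.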